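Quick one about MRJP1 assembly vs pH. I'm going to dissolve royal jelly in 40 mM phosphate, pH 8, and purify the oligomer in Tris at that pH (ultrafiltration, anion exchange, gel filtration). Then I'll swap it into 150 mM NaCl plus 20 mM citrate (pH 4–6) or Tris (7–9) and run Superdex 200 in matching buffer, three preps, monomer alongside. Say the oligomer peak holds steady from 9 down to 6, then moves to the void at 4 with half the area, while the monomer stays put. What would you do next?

Your protein starts in jelly at about pH 4, spends the purification at pH 8, and then returns to acid. Could that alkaline spell permanently change it? It would have to damage the fold or strip out a partner such as apisimin, and pH 8 is mild for a secreted protein. A discrete oligomer that holds from 9 to 6 makes this unlikely. More probably, you release the building blocks of a native assembly and then let them reassemble.

During the exchange to pH 4, though, the oligomer passes through its approximate isoelectric region, so it could simply clump. The unchanged monomer argues against general acid precipitation, although it cannot exclude aggregation peculiar to the oligomer. The void peak won't distinguish clumps from ordered filaments, since Superdex 200 excludes both.

Once assembled, the largest particles then meet your spin, filter and column frit. That could readily account for the missing half, so the peak probably represents only the smaller assemblies, and its area is not a measure of conversion.

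I would next examine the pH 4 sample by negative-stain electron microscopy, before any filtration or chromatography, alongside pH 8 oligomer and pH 4 monomer. I expect filaments from the acidified oligomer. Return an aliquot to pH 8 and rerun it, since recovery of the original peak and area would show reversible assembly and account for the loss. Check pellet and supernatant by SDS-PAGE, then map the transition between pH 6 and 4. Jelly diluted directly at pH 4 would show whether the filaments match the native ones.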